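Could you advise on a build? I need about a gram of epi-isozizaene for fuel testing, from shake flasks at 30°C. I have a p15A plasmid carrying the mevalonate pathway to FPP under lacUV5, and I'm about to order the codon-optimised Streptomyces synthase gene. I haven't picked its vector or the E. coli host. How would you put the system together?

The choice you have left open sets how fast an abundant intermediate gets used. Once supply has been engineered upwards, the consuming reaction can need much more enzyme than an ordinarily strong construct provides. Any backlog may then act as a brake on the supply itself.

For you, that backlog would be FPP, which inhibits mevalonate kinase. This is probably part of why the customary choice, trc on a high-copy plasmid, gives only about a third of the attainable epi-isozizaene, even from an optimised gene. You would be growing three times the culture for your gram.

Start with the synthase alone under T7 on a ColE1-type plasmid, which is compatible with p15A. That determines the host, which must supply T7 RNA polymerase, so use DH1(DE3). Keep the upstream genes as they are, moderately expressed. Build a trc control in the same host, since the benefit varies among synthases, and test several IPTG levels. IPTG induces both plasmids, so it can't balance them for you. Then grow the better strain in quarter-filled flasks of Terrific Broth with 4% glycerol, under one-fifth volume of nonane, for 72 hours after induction.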